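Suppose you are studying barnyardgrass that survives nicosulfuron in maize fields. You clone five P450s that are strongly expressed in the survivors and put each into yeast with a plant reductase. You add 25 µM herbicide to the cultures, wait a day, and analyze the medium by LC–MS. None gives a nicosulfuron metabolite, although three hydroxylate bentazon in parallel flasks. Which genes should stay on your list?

A quick reading would strike off all five, and you might discard the very gene you want. Intact yeast can give no detectable nicosulfuron product even when its P450 is capable of the reaction. Poor uptake is the likely reason, though that is unproven. Your bentazon flasks only validate the assay for bentazon.

So break the cells and prepare microsomes. Incubate 250 µg of their protein with 200 µM nicosulfuron and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, at 28 °C for 20 to 120 minutes. Stop with an equal volume of acetonitrile:hydrochloric acid (99:1), spin, and look promptly for m/z 427 in positive mode. Run maize CYP81A9 on nicosulfuron alongside. Accept product that requires NADPH, exceeds empty-vector background, and has the right accurate mass and fragments.

Please don't conclude that microsomes always win. With pinoxaden or clodinafop, product may appear only in living cells. Whenever your microsomal assay is unvalidated for a substrate, follow a blank with 24 hours of feeding beside empty-vector yeast, however well the protein is expressed.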